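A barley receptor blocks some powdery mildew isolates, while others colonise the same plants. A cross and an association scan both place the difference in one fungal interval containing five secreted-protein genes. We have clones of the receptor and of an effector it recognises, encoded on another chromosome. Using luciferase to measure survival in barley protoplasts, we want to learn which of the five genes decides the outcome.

Mapping detects only what differs between isolates. A recognised effector shared by all is therefore invisible, and the interval may instead encode its suppressor. Paired with the receptor alone, a suppressor has no death to prevent and looks inert.

It follows that the first screen must also supply the effector. Measure luminescence with receptor alone (B), receptor plus effector (D), and both plus each candidate allele (S). Death removes B − D and the candidate restores S − D, so rescue is (S − D)/(B − D). Seek rescue specific to the colonising allele, with the baseline unchanged. Run receptor-candidate pairs alongside to catch ordinary recognition.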